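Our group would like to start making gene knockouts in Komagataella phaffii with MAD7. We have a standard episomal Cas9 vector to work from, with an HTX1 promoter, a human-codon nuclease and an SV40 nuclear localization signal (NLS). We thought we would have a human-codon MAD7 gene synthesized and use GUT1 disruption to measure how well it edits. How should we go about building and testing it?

Plan to change the NLS along with the nuclease. Although SV40 serves Cas9 well in this yeast, human-codon MAD7 with SV40 yields few or no GUT1 mutants on such a vector. With the NLS from the host's Set7 protein, the same gene edits far better. A straight nuclease exchange could leave you troubleshooting guides and missing the fix.

1. **Design the fusion.** Put the Set7 NLS at the C-terminus of MAD7 in place of SV40.

2. **Choose the coding sequence deliberately.** Human optimizations differ enough that Set7 constructs edit anywhere from about a fifth to nine-tenths of colonies. Obtain a sequence that already edits well with Set7 and have it synthesized exactly, with no vendor reoptimization. If none is available, compare several. Stay with human codons, since MAD7 with K. phaffii codons can fail with Set7 yet edit with SV40.

3. **Replace the guide cassette.** Use Inscripta's E. coli guide scaffold and a proven GUT1 guide with a TTTN PAM.

4. **Make a matched control.** Build the same plasmid with SV40, so that the tag is the only difference.

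5. **Transform and score.** Use 100 ng of each plasmid side by side. Take about 40 random colonies from each and test them on 1% glycerol minimal plates and YPD. The editing rate is the fraction that grow poorly on glycerol but normally on YPD.

6. **Act on the comparison.** Keep Set7 if it is far higher. Two high rates mean that the NLS is not limiting with this guide. Two low rates call for a look at the coding sequence, scaffold and guide expression.

Repeat the comparison before assuming the same advantage with another locus, promoter or host. Once your construct edits well, keep it, and if a single new guide then fails, change that guide first.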